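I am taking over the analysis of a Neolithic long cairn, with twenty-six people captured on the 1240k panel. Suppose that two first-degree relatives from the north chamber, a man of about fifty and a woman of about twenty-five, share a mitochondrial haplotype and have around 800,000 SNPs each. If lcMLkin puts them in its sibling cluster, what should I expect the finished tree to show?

Only one quantity would be choosing between the possible trees. She could be his sister or his mother, since a woman who dies young can leave a son who grows old. When all the other evidence fits both answers, it seems to corroborate whichever one the estimate picks, even if the estimate is off.

And k0, the fraction inherited with no copy in common, can be off. lcMLkin can return a sibling-like value for parent and child with more than 500,000 SNPs apiece. There is too little evidence to give a rate or an explanation. I would expect brother and sister, provisionally, but accepting that outright might move a son up into his mother's generation.

The chromosomes offer predictions that I can test before drawing either tree. With separate GLIMPSE imputation followed by ancIBD, siblings should share about three quarters of the autosomes in many segments, and mother and son almost everything in fewer, longer ones. In windowed mismatch plots, siblings should wander among 50, 75 and 100 percent of the unrelated rate, while mother and son remain near 75. I'll compare both plots with secure pairs at similar coverage. If they agree, they decide between siblings and parent and child regardless of the cluster, though I'll need other relatives to identify a parent, since he could also be her father if her mother carried the same haplotype. If not, I'll record first-degree relatives of unresolved type.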